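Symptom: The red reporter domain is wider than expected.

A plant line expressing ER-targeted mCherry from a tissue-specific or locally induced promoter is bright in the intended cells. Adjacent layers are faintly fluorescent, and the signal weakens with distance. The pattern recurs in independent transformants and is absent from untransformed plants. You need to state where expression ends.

Possible cause: Some product is free mCherry, which spreads through plasmodesmata. Additional lines share the construct and cannot exclude this.

Action: Expose for the faint cells and collect thin confocal sections through their nuclei at high magnification. Draw the boundary around cells with an ER network and a ring enclosing a dark nucleus. Report cells with only nuclear and cytoplasmic signal as probable recipients, with weak expression not excluded. The mobile fraction has not been measured, so do not subtract a fixed amount. Verify the boundary with ER-targeted CFP at comparable sensitivity.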